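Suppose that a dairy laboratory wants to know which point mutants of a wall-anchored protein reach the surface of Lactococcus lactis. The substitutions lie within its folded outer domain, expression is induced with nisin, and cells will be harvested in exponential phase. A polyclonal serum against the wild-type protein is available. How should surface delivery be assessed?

The mutations fall in the structure used for detection. Whenever a structure rearranges, binding sites may disappear while the molecule stays put. In brain tissue, for instance, one antibody overstates the loss of alpha-synuclein from nerve terminals, possibly because aggregates enclose its site. Here, a reshaped domain could make a delivered protein seem trapped inside.

This is only a suspicion in Lactococcus. In an autotransporter, however, one substitution can extinguish polyclonal staining of fixed cells, apparently by hiding epitopes, without preventing export, function or Western detection.

The laboratory can therefore stain first and accept positives, but should test every dark mutant independently. It should insert a small tag away from the substitutions, verify unchanged expression, and co-stain intact cells with tagged wild-type, untagged and export-defective controls. A mutant that stains for the tag alone has reached the surface.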